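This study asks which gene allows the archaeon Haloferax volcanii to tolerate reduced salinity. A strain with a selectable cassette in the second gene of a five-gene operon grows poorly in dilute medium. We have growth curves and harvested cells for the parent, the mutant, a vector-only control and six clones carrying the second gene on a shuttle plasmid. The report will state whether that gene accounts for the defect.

Attribution will require evidence beyond restored growth, because even a replicating plasmid may recombine at the locus and restart genes three to five. Unanimous clones and the vector-only control cannot exclude this event, whose frequency is unknown.

We will quantify those three transcripts in all harvested cultures. Each rescued clone will also undergo junction PCR for plasmid integration, and PCR from outside the cloned segment for cassette loss. Recovery with those transcripts still absent will show that gene two suffices. Recovery with restored transcripts will be attributed only to the operon, pending an in-frame deletion.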